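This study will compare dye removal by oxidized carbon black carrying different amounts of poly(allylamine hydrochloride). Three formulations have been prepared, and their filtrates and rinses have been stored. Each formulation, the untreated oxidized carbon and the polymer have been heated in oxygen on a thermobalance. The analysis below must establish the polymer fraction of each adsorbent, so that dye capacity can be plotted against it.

Polymer fractions will come from a nitrogen balance. On oxidized nanotubes, polyamines seem to make the carbon burn early, so that blank-corrected mass loss can overstate the coating severalfold. Heating the components individually misses that interaction. The evidence is limited and may not extend to carbon black, so we will test for the effect and apply no borrowed correction.

Adsorbents will be rinsed free of unbound polymer and other nitrogen sources, then fully dried. Replicate CHN analyses will cover each adsorbent, the starting carbon and the same polymer hydrochloride used for coating. From the nitrogen mass percentages, polymer wt% = 100 × (N_adsorbent − N_carbon)/(N_polymer − N_carbon), with carbon black obtained by difference. Only nitrogen gains clearly larger than analytical scatter will be accepted.

Because chloride loss on binding would change the polymer's composition, we will also estimate loading as polymer added minus polymer recovered in the stored liquids. Thermal losses well above the calculated polymer fraction plus the support's own contribution will be flagged as probable carbon combustion.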